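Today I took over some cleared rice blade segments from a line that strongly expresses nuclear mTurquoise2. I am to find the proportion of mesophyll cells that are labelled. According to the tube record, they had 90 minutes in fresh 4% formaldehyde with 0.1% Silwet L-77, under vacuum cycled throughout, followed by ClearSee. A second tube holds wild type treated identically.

Matching the fixation record to the exact protein comes first, and here they agree. Ninety minutes is sufficient for mTurquoise2, as it is for mKOκ and tdTomato. I would expect missing signal after ClearSee if this were mClover3, which needs scraping and three hours, or mNeonGreen, which even scraping or overnight fixation fails to protect adequately.

I can therefore use these segments. I will image both tubes at matching settings and depth, set the threshold from wild type, and divide the labelled mesophyll cells by all those examined.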